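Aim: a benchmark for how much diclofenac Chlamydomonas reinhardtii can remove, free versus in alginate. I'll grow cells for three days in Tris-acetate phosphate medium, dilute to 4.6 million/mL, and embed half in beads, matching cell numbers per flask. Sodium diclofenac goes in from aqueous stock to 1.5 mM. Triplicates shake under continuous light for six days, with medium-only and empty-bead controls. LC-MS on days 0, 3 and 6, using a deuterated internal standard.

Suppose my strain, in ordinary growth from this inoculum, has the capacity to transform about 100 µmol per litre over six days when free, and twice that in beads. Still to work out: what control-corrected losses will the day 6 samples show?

Your capacities would correspond to losses of about 7% and 13% of 1,500 µmol/L, but they describe ordinarily growing cells. Your flasks will contain about 480 mg/L sodium diclofenac, a lipophilic weak acid that disrupts photosynthesis and respiration. Green algal growth is typically inhibited at roughly tens to 150 mg/L, so you are several times above that. A dense inoculum and acetate are unlikely to compensate, and alginate offers little lasting protection because diclofenac diffuses through it within hours. Expect arrested growth, bleaching and probably substantial death.

The controls also differ from the cultures in more than metabolism. Empty beads account for partitioning into alginate, but neither control contains biomass, which can bind drug even when dead. An internal standard added after sampling cannot correct that. Binding of just 2% would be 30 µmol/L, enough to rival any remaining transformation.

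I would expect day 6 losses well below 100 and 200 µmol/L, probably zero to a few percent in both arms and hard to distinguish from LC-MS scatter. That would benchmark poisoned cultures. Run a short growth and chlorophyll dose series first, then use a tolerated concentration, perhaps 30–100 µM, replenishing it if depleted. Add killed-cell controls and extract the pellets and beads to separate binding from transformation.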